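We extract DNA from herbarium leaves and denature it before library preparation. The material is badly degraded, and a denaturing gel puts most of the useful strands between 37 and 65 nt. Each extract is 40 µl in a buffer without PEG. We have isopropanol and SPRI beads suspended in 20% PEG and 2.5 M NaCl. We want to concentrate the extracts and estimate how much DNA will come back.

Most people would add beads and about 40% isopropanol, expecting that much alcohol to capture nearly everything. It would lose roughly nine tenths of the 37 nt strands.

DNA binds when PEG, salt and alcohol drive it out of solution, and shorter strands need more alcohol. At 7.5% PEG, half recovery takes about 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt. The shortest wanted strand therefore sets the concentration, here at least 51%.

The volumes follow from holding PEG constant. Beads must supply 7.5/20 = 0.375 of the total volume V. Isopropanol supplies 0.51, leaving 0.115 for the sample. Thus V = 40/0.115 = 348 µl, so add 130 µl of beads and 177 µl of pure isopropanol.

Expect about four fifths of the 37 nt material back, and divide the amount you need by that fraction to estimate input. Damaged plant DNA may behave differently from clean oligos, so first compare input and eluate from a spare extract by fluorometry and on a gel.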